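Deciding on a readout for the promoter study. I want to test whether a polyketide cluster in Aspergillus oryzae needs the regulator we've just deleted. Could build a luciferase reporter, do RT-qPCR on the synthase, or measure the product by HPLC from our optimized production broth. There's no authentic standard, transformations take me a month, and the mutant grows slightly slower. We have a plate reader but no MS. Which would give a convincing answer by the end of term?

Go with RT-qPCR, which tests transcription directly and should take two or three weeks. A reporter costs a month before any data, and an HPLC peak is hard to assign without a standard or MS.

Grow four independent cultures each of parent and mutant in your production broth. Sample around production onset and twice afterwards, matching by biomass or glucose use so slower growth cannot mimic lost expression. Measure the synthase and two other cluster genes against two validated references, such as actin and beta-tubulin. Treat with DNase, include no-RT controls and first confirm that the parent expresses the cluster.

If expression is unchanged, try a leaner medium where the parent still expresses it before concluding independence. Rich media can bypass LaeA for some A. niger metabolites, and your regulator might behave similarly.

Include a second independent deletant if available, and start complementation now, since rescue is your strongest evidence. Freeze the broths too, because a disappearing HPLC peak would add useful support.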